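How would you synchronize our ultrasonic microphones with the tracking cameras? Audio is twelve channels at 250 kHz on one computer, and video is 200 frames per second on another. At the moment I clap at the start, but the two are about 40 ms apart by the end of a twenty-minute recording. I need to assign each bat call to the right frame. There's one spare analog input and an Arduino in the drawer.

Record the camera's exposure output on your spare analog input, which puts every frame on the audio clock. Your 40 ms is ordinary clock drift, about 33 parts per million, which one clap can't correct.

Start audio before video and stop it afterwards, so the first pulse marks the first frame. Detect the rising edges and assign calls by sample number. Check that pulse and frame counts match, since some cameras pulse during preview or drop frames when saving. Divide the voltage down to suit the input, and route the cable away from microphone leads. With several cameras, have one trigger the rest.

If the cameras only have trigger inputs, drive them at 200 Hz from an Arduino hardware timer and record that signal. If they have neither connection, have the Arduino flash an infrared LED in view for 20 ms at irregular intervals of about a second, and record its drive voltage. A straight-line fit between audio and video flash times gives offset and drift. For existing recordings, a shared event near the end allows the same correction.

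Finally, subtract the sound's travel time using the tracked distance from bat to microphone. At 2.9 ms per meter, a call from just 1.7 m away already arrives a full frame late.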